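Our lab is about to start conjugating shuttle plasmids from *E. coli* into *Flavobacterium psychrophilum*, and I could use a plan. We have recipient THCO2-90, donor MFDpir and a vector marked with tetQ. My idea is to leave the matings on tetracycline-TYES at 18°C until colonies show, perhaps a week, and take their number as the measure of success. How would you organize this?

Taken at face value, that number could make a failed conjugation look productive. With these strains, hundreds of recipient colonies can emerge on tetracycline by the sixth or seventh day, whether or not the donor holds a plasmid. Real transconjugants may be mixed in, but counting will not distinguish them.

Change the selection before you begin, since gentamicin largely prevents that growth.

1. Use Gibson assembly to put the pZXL5 gentamicin marker where the tetQ coding sequence is, preserving the expression signals, and check it by sequencing.
2. Transform MFDpir, selecting on 100 µg/mL ampicillin with 0.3 mM diaminopimelic acid.
3. Mate for 48 hours on TYES agar at 20°C, and do the same with untransformed MFDpir.
4. Collect each mixture in 1 mL TYES and spread equal densities on TYES with 10 µg/mL gentamicin, without diaminopimelic acid.
5. Incubate at 18°C for 3–5 days, expecting bare control plates.

Pick the colonies that arrive around days 3–4, and keep those from which you can extract the plasmid.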